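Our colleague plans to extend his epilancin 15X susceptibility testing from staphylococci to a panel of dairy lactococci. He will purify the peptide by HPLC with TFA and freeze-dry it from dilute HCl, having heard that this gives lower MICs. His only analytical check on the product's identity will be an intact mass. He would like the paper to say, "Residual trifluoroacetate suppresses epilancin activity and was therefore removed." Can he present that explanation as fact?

He should keep the treatment and soften the sentence. Bench experience shows that TFA-purified 15X gives much lower MICs after repeated lyophilization from HCl than after simple drying and dissolution in water. It is also certain that ordinary drying leaves trifluoroacetate on basic residues, and that HCl converts it to volatile TFA. That makes trifluoroacetate the likely cause of the weak activity, but the treatment might also improve solubility or disperse aggregates.

The word "removed" needs its own evidence, from fluorine NMR or ion chromatography. His mass spectrum is worth taking to confirm that the peptide survived, but it cannot establish removal. Even proof of removal would not show why potency improved.

His protocol should allow four to five days. He should dilute the pooled fractions with water until they freeze well, and lyophilize them. Next he should dissolve the residue in 2 mM HCl, initially at 3 mL per mg, freeze it in liquid nitrogen and lyophilize overnight. Much stronger acid risks damaging the dehydroamino acids. Most importantly, he should complete that acid cycle at least three times, in the same way for all batches.

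He should then dissolve the product in sterile water and determine its concentration, since both the salt mass and the amount of peptide will have changed. Twofold dilutions spanning 20 to 0.01 µM suit sensitive strains. The benchmark of less than about 1 µM applies to sensitive staphylococci, and another species can differ more than tenfold, so a high lactococcal MIC would not by itself indicate faulty preparation.

I recommend proceeding with this wording: "The peptide was lyophilized three times from 2 mM HCl before assay. This treatment improves its measured potency, probably by replacing residual trifluoroacetate with chloride."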